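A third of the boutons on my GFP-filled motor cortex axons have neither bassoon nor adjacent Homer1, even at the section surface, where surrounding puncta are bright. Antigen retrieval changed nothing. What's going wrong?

My best bet is that the staining is fine and many of those swellings aren't synapses. Bright neighbouring puncta at the surface argue against poor penetration, and the unchanged result after retrieval argues against masking. A GFP fill shows every widening of the axon, including mitochondria and transport cargo, and even a strict size cutoff can pick these up. A third is plausible for motor cortex axons in well fixed tissue. The fraction varies between preparations and can be much lower, though, so check yours with the stains below and rule out beading.

Beading comes from delayed fixation or very strong GFP expression, and you can check it in your existing images. Look for strings of round swellings joined by very thin or broken segments. If it varies by animal and dendrites are beaded too, shorten the saline flush to under a minute and follow immediately with fresh 4% PFA. If it affects mainly the brightest axons, dilute the virus five to tenfold or perfuse at about three weeks.

The other possibility is that your analysis misses small synapses. Inspect about 30 negative boutons in raw single planes, sampled at roughly 70 nm pixels and 0.2 to 0.3 µm steps. If faint puncta are present, lower the threshold, using a rotated GFP channel to estimate chance overlap. Exclude boutons cut open at the surface, since their active zones may be in the next section.

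For the next run, stain for VGLUT1 and a mitochondrial marker such as TOM20 alongside GFP and bassoon. Swellings with mitochondria but no vesicle cluster are probably nonsynaptic, as are those with neither, while those rich in VGLUT1 could be small synapses or vesicle clusters without an active zone. Then count only marker positive sites as putative synapses, including any on the shaft, since synapses can also sit between swellings. Report total varicosities separately.

In future animals, coexpressing synaptophysin fused to a red fluorescent protein will make boutons easier to identify. If the negative third matters to your conclusion, correlative EM will settle what they are.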